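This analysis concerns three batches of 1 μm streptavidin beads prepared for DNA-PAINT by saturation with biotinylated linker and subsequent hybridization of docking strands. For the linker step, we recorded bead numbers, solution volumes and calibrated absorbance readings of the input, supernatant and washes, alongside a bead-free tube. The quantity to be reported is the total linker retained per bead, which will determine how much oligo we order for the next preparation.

We will convert absorbance to moles, subtract the supernatant and washes from the input, correct for losses in the bead-free tube, and divide by bead number. We will report each batch, the mean and the range.

Bulk figures mislead when used to predict imager binding, because accessible sites on such beads can be about a thousandfold below capacity. That question calls for event counting and a kinetic simulation. Our endpoint is total linker retained, and every strand consumes stock whether reachable or not. The ordinary mass balance therefore answers it, and we will order accordingly.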